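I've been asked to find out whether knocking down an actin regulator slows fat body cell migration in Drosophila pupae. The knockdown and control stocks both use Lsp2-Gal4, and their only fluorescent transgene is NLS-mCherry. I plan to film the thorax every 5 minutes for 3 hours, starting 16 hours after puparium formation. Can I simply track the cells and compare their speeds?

Could my label distort the baseline? I would worry with GMA-GFP or Utrophin-GFP, because those actin reporters can change the speed of these cells even while giving good pictures. But my flies carry only a nuclear marker, so there is no actin probe to check. The question needs only speeds, and nuclei will give me those. Body region and frame interval already match between groups. I'll go ahead and track the nuclei, fix faulty tracks, average the speeds within each pupa, and compare knockdown with control.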